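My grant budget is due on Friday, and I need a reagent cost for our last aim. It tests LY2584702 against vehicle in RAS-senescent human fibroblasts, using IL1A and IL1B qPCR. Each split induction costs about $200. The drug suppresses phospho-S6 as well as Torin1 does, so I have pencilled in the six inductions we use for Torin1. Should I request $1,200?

Provisionally request about $5,200, plus a pilot and controls. Matching Torin1 on phospho-S6 does not mean matching it on cytokines. LY2584702 lowers these transcripts only slightly, whereas single S6K knockdowns lower cytokines with phospho-S6 nearly intact. Budget for an assumed 20% decrease, which is 0.32 cycles. For 80% power at two-sided α = 0.025 per gene, you need about 9.5(s/0.32)² + 3 inductions, where s is the standard deviation of paired ΔCt differences. An s of 0.5 means roughly 26. The evidence is narrow, so revise both assumptions after piloting.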